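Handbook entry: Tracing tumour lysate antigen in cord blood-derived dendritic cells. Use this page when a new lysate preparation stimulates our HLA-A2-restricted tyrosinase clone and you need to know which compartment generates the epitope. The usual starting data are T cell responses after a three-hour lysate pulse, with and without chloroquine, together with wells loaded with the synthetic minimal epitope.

1. Reserve cells from every treatment for HLA-A2 and viability staining. Chloroquine (25 µM, three hours) can deplete surface HLA-A2 on monocyte-derived cells even when synthetic-epitope wells look normal.
2. Subtract background and divide treated by vehicle fluorescence for each cord. If HLA-A2 drops, record "drug-sensitive, cause unresolved", since fewer presenting molecules could mimic blocked processing. Bafilomycin needs the same check.
3. Dilute the epitope until it stimulates as weakly as lysate, then compare drug and vehicle. Saturated controls can hide defects.
4. Apply 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor 30 minutes before and throughout the pulse. Provided HLA-A2 and viability hold, sensitivity to the first two suggests a cytosolic route, which TAP blockade should confirm.
5. Duplicate the panel with 100 ng/ml LPS added with the lysate, and interpret each half separately. TLR4 stimulation can make presentation require the proteasome.
6. Repeat these checks for new materials. Both effects rest on little evidence and may differ in cord-derived cells.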